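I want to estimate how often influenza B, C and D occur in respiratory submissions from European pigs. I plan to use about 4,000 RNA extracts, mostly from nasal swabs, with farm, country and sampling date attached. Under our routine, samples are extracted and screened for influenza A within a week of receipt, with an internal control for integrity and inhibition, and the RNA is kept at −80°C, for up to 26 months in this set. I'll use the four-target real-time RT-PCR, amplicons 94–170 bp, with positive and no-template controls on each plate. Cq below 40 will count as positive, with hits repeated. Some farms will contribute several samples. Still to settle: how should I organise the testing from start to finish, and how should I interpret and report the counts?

My first thought is whether up to 26 months in the freezer could turn infected samples negative. Degradation would have to remove a substantial fraction of the short target regions, since even losing half costs only one cycle. Purified RNA is generally stable for years at −80°C, these extracts were made promptly and checked, and 94–170 bp amplicons tolerate fragmentation. I'd expect to lose only the occasional borderline sample.

Next I ask what such assays were built around. Influenza B and C sequences come mostly from people, and D largely from cattle. The method relies on conserved binding sites and amplifiable respiratory RNA. Pig swab extracts supply the latter, and known pig viruses are close relatives of those strains. Widespread mismatch seems unlikely, although I'd align the primers and probes against current sequences.

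With rare targets, a few contaminated wells could distort the count more than either issue. The plate controls and repeats address that, particularly if I keep positive control material away from the extracts.

So I'd go ahead as planned. I'd fix the threshold and repeat rules, confirm detection limits in pig extract, and rerun a few dozen old influenza A positives as a storage check. I'd then thaw once on ice, test in plates mixing countries and dates, and repeat any plate with failed controls. I'd retest hits, re-extracting and sequencing where possible, and list unrepeatable signals as inconclusive. For each virus I'd report confirmed positives over valid samples and positive farms over farms tested, by country and period, with intervals allowing for farm clustering. Zero in 4,000 gives an upper 95% limit of roughly 0.075% if samples are independent, and higher with clustering. I'd describe these as RNA detection frequencies in respiratory submissions, which do not measure prevalence in all European pigs or past exposure.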